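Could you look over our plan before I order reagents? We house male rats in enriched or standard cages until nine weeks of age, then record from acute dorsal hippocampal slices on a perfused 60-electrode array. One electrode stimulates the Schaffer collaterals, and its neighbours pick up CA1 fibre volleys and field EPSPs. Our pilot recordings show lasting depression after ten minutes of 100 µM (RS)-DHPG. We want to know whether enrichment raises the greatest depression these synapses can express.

Order enough DHPG to work at millimolar concentrations, allowing 3.7 mg per 20 mL at 1 mM. Whichever electrodes you use, 100 µM lies near the dorsal EC50 of roughly 120 µM and reveals only about half the available long-term depression (LTD). Enrichment could increase that response by changing sensitivity while leaving the ceiling untouched.

For each housing group, give separate slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM for ten minutes. Dissolve the drug freshly in saline and check the pH.

Using the same electrodes before treatment and 40 minutes into washout, regress EPSP slope on fibre volley amplitude across stimulus strengths. Calculate LTD (%) = 100 × (1 − gradient after / gradient before), keeping one value per slice.

Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Compare maxima and EC50 values separately with extra sum-of-squares F tests.

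The evidence for this range is limited, so require a well-constrained plateau with similar LTD at 1 and 3 mM. Also confirm that volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression.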